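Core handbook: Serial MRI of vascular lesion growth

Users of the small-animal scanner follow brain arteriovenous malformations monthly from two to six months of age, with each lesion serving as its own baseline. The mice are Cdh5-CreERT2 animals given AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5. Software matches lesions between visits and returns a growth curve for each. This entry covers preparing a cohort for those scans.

Growth curves from a hastily dosed cohort can confuse neighbouring lesions and describe only the mice that survived. A seemingly cautious 1×10⁹ genome copies (GC) creates nearly 60 malformations per brain.

1. Decide how many lesions you can track, and multiply by 1.6×10⁷ GC. Two lesions means about 3×10⁷ GC. Ordinary delivery doses are irrelevant here because they aim at widespread transduction.

2. Compare 1×10⁷, 3×10⁷ and 1×10⁸ GC from your lot. The conversion has limited support, and you must establish spacing and six-month survival yourself.

3. Dilute serially to 3×10⁹ GC/mL in PBS with 0.001% Pluronic F-68, so that 10 µL holds the starting dose.

4. Inject retro-orbitally under anaesthesia at P5, giving 100 µg tamoxifen in corn oil subcutaneously at that session. Other schedules need their own calibration.

5. Enrol extra animals, since about 15% will be lesion-free by chance and some may die.

6. Scan the entire brain and check a subset by latex infusion and clearing, because lesions of 300–500 µm can escape coarse imaging.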